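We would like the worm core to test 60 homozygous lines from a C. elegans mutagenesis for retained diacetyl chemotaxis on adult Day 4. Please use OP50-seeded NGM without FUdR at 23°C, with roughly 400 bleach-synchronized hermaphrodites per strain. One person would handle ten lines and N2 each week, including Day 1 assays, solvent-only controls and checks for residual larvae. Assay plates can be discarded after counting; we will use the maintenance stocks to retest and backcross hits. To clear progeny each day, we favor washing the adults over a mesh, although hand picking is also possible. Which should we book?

Eleven strains at 400 animals each means about 4,400 adults to move daily. Even at three seconds per worm, picking approaches four hours, so it would need to prevent an error that the mesh cannot.

Imagine a line that still chemotaxes well on Day 4. What else could look like that? Young progeny mixed into the aged population are the obvious candidate, since there is no FUdR. At 23°C, however, an egg needs more than two days to reach adulthood. With daily separation, offspring are eggs or small larvae, far smaller than their mothers. Stragglers would have to escape repeated washes and the planned larval checks before passing as adults.

Could the line simply start with a stronger response, or drift toward one side of the plate? The Day 1 assay and solvent controls address those readings. A slow developer could be physiologically a little younger, and early deaths could leave only the fittest animals to be tested. Both are risks for individual hits, but picking would share them, and they can be sorted out when those few lines are retested.

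Now imagine that every line looks poor on Day 4. Repeated washing might have stressed the animals or kept them off food. Yet brief washes are mild, chemotaxis assays already involve washing, and N2 receives the same treatment each week. Thousands of pick transfers bring their own injuries. Small or thin mutants might slip through the mesh, but that would show up as dwindling numbers, and 400 starting animals leaves room for ordinary attrition.

Might a real hit be found and then lost? Day 4 hermaphrodites are near the end of self-fertility, which would matter if you needed offspring from the assayed worms. These lines are homozygous and maintained separately, so discarding assay plates costs nothing.

Picking would therefore add many hours in each of six weeks without making the hits appreciably more believable. Book the daily mesh washes, with the rest of the request unchanged.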